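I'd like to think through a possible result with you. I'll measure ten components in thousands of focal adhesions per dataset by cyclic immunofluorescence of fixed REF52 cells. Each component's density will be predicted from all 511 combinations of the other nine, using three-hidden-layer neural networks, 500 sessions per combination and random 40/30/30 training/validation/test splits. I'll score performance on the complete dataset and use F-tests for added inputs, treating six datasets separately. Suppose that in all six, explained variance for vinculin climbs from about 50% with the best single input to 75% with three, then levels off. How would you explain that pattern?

Let's start with what these tools assume. Neural networks suit large collections of examples, and F-tests were developed for linear models with independent errors. We have thousands of adhesions for only a few inputs, which suits the networks. However, adhesions share cells, and our score includes training data, so the p-values will be optimistic.

Could overfitting supply the rise? Only 40% of the scored points are used for fitting, so gaining 25 percentage points that way would require a training advantage of roughly 60 points, more than the 50 left unexplained. Selecting among many sessions adds some optimism, but with validation and this much data it should be small. Overfitting would also tend to keep rewarding extra inputs, whereas we see a plateau six times. Scoring on held-out cells would confirm the size of the gain.

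Next we ask whether the inputs are just noisy readings of one shared quantity, such as overall protein density. Averaging them would improve prediction. But in a simple linear model with independent errors, going from 50% to 75% with three requires all three to be about equally good and vinculin to follow that quantity almost perfectly. Further comparable inputs would then take us towards 90%. Shared density probably contributes to the baseline, but it is a strained explanation for both the steep rise and the plateau.

We would therefore read the pattern as real multivariate structure: about three components carry complementary information about vinculin density, and the other six add little once those are known. This fits vinculin levels reflecting several aspects of adhesion state, especially if the same trio recurs across datasets. The remaining quarter includes measurement noise, unmeasured influences and intrinsic variation. The three are a sufficient set of predictors, which does not establish that they bind or recruit vinculin directly.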